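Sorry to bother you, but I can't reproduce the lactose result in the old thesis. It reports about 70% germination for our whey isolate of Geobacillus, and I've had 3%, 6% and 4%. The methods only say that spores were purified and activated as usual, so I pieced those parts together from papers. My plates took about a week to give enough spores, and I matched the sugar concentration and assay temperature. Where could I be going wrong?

The likeliest gap is activation. Did you take an ethanol cleanup from one protocol and boiling from another? Either activates Geobacillus, but ethanol followed by boiling can nearly abolish lactose germination, so use only one. Too little heat is also possible, since many protocols use 65 to 80 °C, which suits mesophilic Bacillus but can leave Geobacillus dormant.

Your isolate may differ, so split one water-washed batch into untreated, your current treatment, 50% ethanol (one hour at 25 °C, then four washes), ethanol then boiling, and 100 °C alone for 10, 20 and 30 minutes. Cool and wash, then test each in lactose, buffer alone and rich broth, counting phase-dark spores at zero and four hours.

If ethanol or boiling alone rescues the lactose response, you have your answer. If only broth works, suspect how the spores were made, since medium and temperature affect their germinant responses. A week is also long enough for hot plates to dry out and spores to lose their lactose response. Try bagged plates at 55 °C with about 10 mg/l manganese sulfate, check daily and aim to harvest around day four. Wash in cold water, skipping lysozyme, and test both fresh and after two weeks in the fridge. If even broth fails, compare colony and chamber counts to check viability.

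Check how the thesis scored germination too, because loss of heat resistance, OD drop and microscopy can give different percentages. The author's notebook or another thesis from those years may reveal what "as usual" meant.

Your three results agree well, which suggests a protocol difference rather than careless hands. If the gap persists, revive the earliest freezer stock and include a glucose control, since autoclaved lactose can contain a little glucose.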